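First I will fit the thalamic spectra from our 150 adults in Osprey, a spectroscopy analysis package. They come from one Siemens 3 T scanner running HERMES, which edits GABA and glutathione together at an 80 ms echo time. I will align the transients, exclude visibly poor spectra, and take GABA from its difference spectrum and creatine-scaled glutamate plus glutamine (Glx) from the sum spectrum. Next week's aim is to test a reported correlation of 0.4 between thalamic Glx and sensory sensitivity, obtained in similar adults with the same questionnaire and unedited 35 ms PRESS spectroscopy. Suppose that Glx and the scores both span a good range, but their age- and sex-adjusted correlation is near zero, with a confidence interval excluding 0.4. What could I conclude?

The scanner records overlapping resonances at 80 ms, and Glx is whatever share of them Osprey assigns to glutamate and glutamine. To bear on the reported correlation, that estimate must rank people much as 35 ms PRESS would. Sharing a name does not ensure this.

Sample size is not my worry. With 150 adults, the interval around zero is roughly plus or minus 0.16, well clear of 0.4. The questionnaire and population match, and the scores vary enough. Creatine scaling could matter if the original used water or if creatine tracks sensitivity, but I have no particular reason to expect it to erase the association.

The acquisition difference is more serious. Glutamate and glutamine are strongly coupled, so by 80 ms their multiplets have changed shape and lost signal. The sum also combines four sub-experiments whose editing pulses affect these spins differently. A suitable basis set models that, but cannot restore lost signal or remove individual differences in relaxation. The macromolecular background differs too, and the iron-rich thalamus gives broad lines that make overlapping signals harder to separate. Either method could therefore carry its own person-specific errors. A good Glx range is no reassurance, because error also widens the range, and visual screening cannot establish agreement.

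If the two estimates correlated at, say, 0.3, and HERMES related to sensitivity only through what they share, a real PRESS correlation of 0.4 would appear as about 0.12. That could easily yield a near-zero estimate with an interval excluding 0.4. I don't know the agreement here, and other labs' results on it are mixed, but I think poor agreement is a substantial risk.

I would conclude only that creatine-scaled thalamic Glx from the HERMES sum spectrum shows little linear association with sensitivity in these adults. I am fairly confident that this alone would neither refute the PRESS finding nor show that thalamic Glx is unrelated to sensitivity. Before calling it a failed replication, I would need both sequences from the same voxel and session in a subset, showing close agreement.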